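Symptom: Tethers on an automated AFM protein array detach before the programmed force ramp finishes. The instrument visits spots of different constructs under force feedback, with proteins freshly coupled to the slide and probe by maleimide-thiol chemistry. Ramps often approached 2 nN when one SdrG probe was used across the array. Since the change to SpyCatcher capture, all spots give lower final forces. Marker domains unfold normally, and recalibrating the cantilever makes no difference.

Likely cause: The anchors are now failing on their first loading. A reusable probe stretches the same maleimide adducts many times, encouraging hydrolysis that opens and strengthens them. Permanent capture breaks each tether while its rings are probably still closed. Remaking SpyCatcher is therefore unlikely to help.

Check: This explanation has limited direct support, so test it on one construct.

1. Prepare two probe and slide sets. After conjugation, incubate both parts of one set in mildly alkaline buffer.
2. Run identical ramps in pN/s, accepting only single tethers with intact marker patterns. Alkali can damage proteins.
3. Compare the median and upper percentiles of the breaking force.

An increase points to ring-closed adducts. No increase suggests unfinished hydrolysis or a different weak link.

Remedy: Return to the reversible probe for the highest ramps. Where capture must be covalent, validate hydrolysis, pre-stretching below rupture, or another attachment chemistry at both ends. Until then, set ramp targets from the forces the new tethers really withstand. A stiffer probe will not strengthen them.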